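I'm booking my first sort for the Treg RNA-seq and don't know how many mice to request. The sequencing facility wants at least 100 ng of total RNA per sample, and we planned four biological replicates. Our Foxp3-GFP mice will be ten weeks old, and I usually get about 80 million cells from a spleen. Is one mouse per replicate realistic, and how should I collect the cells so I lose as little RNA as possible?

One mouse per replicate is borderline, so I'd pool two per replicate and request eight, plus one or two for a pilot. From 80 million splenocytes, expect roughly 1 to 2 million Tregs, and perhaps 400,000 to 800,000 after enrichment and sorting. Resting Tregs contain little RNA, so budgeting a cautious 0.2 to 0.5 pg recovered per cell, aim for at least 500,000.

- Add peripheral lymph nodes if your question allows, keeping tissues and sex consistent between pools.
- Enrich by CD4 negative selection to shorten the sort, keep everything cold, and sort live CD4+ GFP+ singlets.
- Collect into serum-coated polypropylene tubes containing cold medium, and check purity on a small aliquot.
- Spin at 400 g for 8 minutes, lyse immediately in 350 µL RLT Plus with beta-mercaptoethanol, and freeze at -80°C. For low yields, sorting directly into TRIzol LS avoids pellet loss, provided you keep three volumes per volume of sample.
- Extract all replicates together on micro columns with DNA removal, elute in about 14 µL, and measure by Qubit or Bioanalyzer, as NanoDrop is unreliable here.

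Before requesting mice, ask whether the facility offers a low-input library prep. These need 10 ng or less, which would make one mouse per replicate ample.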